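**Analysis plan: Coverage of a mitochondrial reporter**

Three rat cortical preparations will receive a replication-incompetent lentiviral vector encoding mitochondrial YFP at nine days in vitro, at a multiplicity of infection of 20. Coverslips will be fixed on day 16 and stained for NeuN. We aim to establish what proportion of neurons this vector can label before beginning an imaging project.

Vector-only wells would probably understate achievable coverage, because the hyaluronan matrix around maturing neurons appears to restrict particle access. Sister wells will therefore receive freshly dissolved hyaluronidase at a final 0, 10 or 30 U/mL together with the vector, with no medium change for at least 48 hours.

The primary outcome is the percentage of NeuN-positive cells expressing YFP, compared within each preparation. We anticipate the best coverage at 30 U/mL with unchanged survival. As prior evidence is sparse, propidium iodide and Hoechst staining will check survival three and seven days after treatment.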